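In budding yeast grown to early stationary phase, FM4-64 reportedly takes substantially longer to reach the vacuolar membrane than in log phase. In early stationary phase, pep4Δ and atg15Δ cells, which lack a vacuolar protease and lipase respectively, lag behind wild type. Many still show dye at the plasma membrane and in puncta 3 h after washout. If you reuse a 0.5 h log-phase chase, or assume one chase suits every strain, you risk mistaking dye outside the vacuole for vacuolar membrane.

The cause is unknown. Lagging cells could simply be slow, or they could be stalled or dying, in which case waiting will not complete their labelling.

1. By default, pulse with 2 µM FM4-64 for 5 min, wash, and chase for 3 h in early stationary phase or 0.5 h in log phase. This is a workable recipe, though not known to be the best.

2. To avoid refeeding early stationary cells, consider staining, washing and chasing in the culture's own cell-free spent medium. Fresh medium reportedly inhibits the movement of at least one protein from the vacuolar membrane into the lumen. The 3 h timing needs confirming in spent medium.

3. Check each strain beside wild type at the same culture age. At 3 h, count cells with a clean vacuolar rim and cells with surface or punctate signal. If nearly all label cleanly, keep that chase. If many do not, first try extending it to 5 h, which is an unproven remedy. Adopt the longer chase only if labelling improves, and stagger the pulses so that all strains are imaged at the same culture age.

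4. If labelling stays incomplete, check viability and report the fraction of incompletely labelled cells.

The mutant lag occurs in at least one Saccharomyces cerevisiae background, grown at 30 °C in synthetic glucose medium with casamino acids for about 32 h from an OD600 of 0.2. Whether it extends to log phase is unproven. With other mutants, backgrounds, media or culture ages, allow for a delay and check labelling at the end of your planned chase. Rely on FM4-64 where your strain labels cleanly, and otherwise locate the vacuole by transmitted light or a validated independent marker.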